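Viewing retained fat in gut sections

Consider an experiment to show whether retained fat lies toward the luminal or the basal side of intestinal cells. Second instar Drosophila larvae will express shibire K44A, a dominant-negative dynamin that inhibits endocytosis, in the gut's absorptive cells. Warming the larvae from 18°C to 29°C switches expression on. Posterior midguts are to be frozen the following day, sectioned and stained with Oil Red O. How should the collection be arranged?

Collect about 6 hours after warming. In these larvae, lipid droplets fill most of the posterior midgut by then but are almost gone by 24 hours, for reasons that remain unclear. Sections cut from next-day guts would have little fat to locate.

Before embedding anything, stain whole guts with the lipid dye Nile red at 0, 6 and 24 hours. Include identically warmed controls that carry the expression driver without the mutant dynamin. If only the dynamin-inhibited guts fill and then empty, freeze the material for sectioning at 6 hours.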